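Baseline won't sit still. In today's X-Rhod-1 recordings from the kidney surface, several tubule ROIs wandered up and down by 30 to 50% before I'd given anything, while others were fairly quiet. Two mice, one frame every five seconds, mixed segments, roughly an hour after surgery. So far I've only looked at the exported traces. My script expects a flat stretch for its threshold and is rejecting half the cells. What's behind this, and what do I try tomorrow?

My best bet is that much of this is real spontaneous calcium activity, which tubules do show in vivo and which varies between segments. Movement is a close second and can look identical in exported traces, so watch today's raw movies with the ROIs overlaid before changing anything.

- Real activity brightens individual cells or spreads between neighbours while outlines stay put. If you see that, keep those cells and change the analysis. In collecting ducts, spontaneous peaks, probably driven by flow, can reach roughly three times resting fluorescence and pass for a drug response.
- Movement shifts outlines or changes the focal plane, often affecting several ROIs at once, especially those on bright edges. Register the stack and redraw the ROIs inside the cells. Focus changes need better kidney support and less transmitted breathing.
- Changes in tubular flow make lumens widen and narrow, moving cells through the ROI. Regular cycles of roughly 20 to 50 seconds suggest normal tubuloglomerular feedback, and ROIs that follow the wall will help. Track lumen diameter too, since a treatment that alters flow could change calcium indirectly.
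- Injury is more likely if cells bleb, stay bright or become busier as you scan. Lower the power and move to a fresh, well-perfused field.

Tomorrow, hold the mouse at 37 °C with steady anaesthesia and fluids, and record five to ten minutes of baseline at one or two frames per second, since five-second intervals undersample brief transients and disguise breathing. Keep the power low and collect a calcium-insensitive channel, such as tubular autofluorescence. Fluctuations in both channels suggest movement, whereas those in X-Rhod-1 alone support calcium. A small filtered dye bolus at the end will identify proximal and distal segments. Check that the quiet tubules actually contain X-Rhod-1, because unloaded cells also give flat traces.

For the script, drop the flat-stretch requirement, because it selects for quiet cells. Take F0 as the 10th to 20th percentile of each cell's baseline, estimate noise from frame-to-frame differences, and compare event rate and integrated signal over equal periods before and after treatment within each segment type. Include a vehicle control, and if the activity still hides your response, lengthen both recording periods. Today's data may well be usable this way.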